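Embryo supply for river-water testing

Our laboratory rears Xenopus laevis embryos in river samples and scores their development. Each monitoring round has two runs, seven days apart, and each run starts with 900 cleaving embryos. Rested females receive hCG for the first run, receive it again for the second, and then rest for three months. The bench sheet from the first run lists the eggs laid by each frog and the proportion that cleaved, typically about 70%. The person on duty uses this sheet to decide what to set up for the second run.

1. Confirm that ethical approval covers both inductions. Stress hormone output rises after ovulation and rises further after a repeat, although it settles during the rest period.

2. Copy each female's egg count, N, and cleavage proportion, p, from the sheet. Base p on about 200 eggs, because small samples give unreliable forecasts.

3. Enter N as her expected second clutch. Do not reduce it to allow for oocyte regrowth. Her ovary holds oocytes at all stages, and last week's ovulation should not limit this one.

4. Enter 0.65 × p as her expected cleavage. This is the adjustment that matters most. Any loss is more likely to lie in fertilisability, so a normal-sized clutch can still leave the test short of embryos.

5. Inseminate E / (0.65 × p) eggs, where E is the number of embryos required. For 900 embryos and p = 0.70, this is about 2,000 eggs, compared with about 1,300 in the first run. Prepare half as many dishes again. If the first run already used every egg, keep the dishes per frog unchanged and add frogs.

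6. Draw on several females and dish their eggs separately. Clutches differ greatly, and separation lets you discard a failed one without sorting through the rest.

7. Check cleavage early, before assigning embryos to water samples. There is then still time to fertilise more eggs.

8. Log both runs and, after several rounds, replace 0.65 with mean second-run cleavage divided by mean first-run cleavage. Include rested females fertilised that day with the same sperm, since poor sperm can mimic an effect of re-induction. This check is needed because the drop in cleavage is less securely known than the stable yield, and it may be smaller with our frogs or with squeezed eggs.

These figures apply to young, well-fed adults. Do not assume that they hold for continuous weekly induction, lifelong use or another species.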